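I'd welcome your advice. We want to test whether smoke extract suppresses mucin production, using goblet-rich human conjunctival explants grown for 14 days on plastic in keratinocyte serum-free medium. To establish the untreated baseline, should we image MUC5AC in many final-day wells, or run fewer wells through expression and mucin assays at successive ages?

Imaging would equate how much cells contain with how much they make, and anything retained inflates that estimate. In transport assays, a blocker can actually raise cellular uridine, possibly by shutting in what was already there. Your goblet cells may likewise retain the donor's mucin, so you could end up testing suppression in cultures that have already stopped.

Take the second route. These outgrowths can remain stain-positive, and even secrete, without detectable MUC5AC transcripts and with barely any full-size protein. Use each donor's freshly isolated epithelium as day 0, then sample on days 7 and 14 for mRNA, the blot smear from about 500 kDa upward, and stored and secreted mucin. If these collapse, as I expect on plastic in that medium, change the culture conditions before adding smoke extract.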